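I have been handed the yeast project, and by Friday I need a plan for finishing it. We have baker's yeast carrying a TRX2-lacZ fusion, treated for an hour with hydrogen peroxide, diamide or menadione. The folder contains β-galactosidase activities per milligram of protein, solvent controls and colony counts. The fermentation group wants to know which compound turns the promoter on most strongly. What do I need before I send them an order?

An activity reading reflects both how much enzyme was made and how much still works. Oxidants can damage LacZ and may slow translation, each to its own degree, so my best inducer could look like my worst. Neither the colony counts nor the solvent controls would warn me.

I therefore need RNA. I will grow three independent cultures and split each treated and control flask between extract and quantitative RT-PCR. I will measure lacZ, TRX2 and a reference that I confirm is steady, including reactions without reverse transcriptase. With efficient amplification, fold induction is 2^(ΔCt control − ΔCt treated), where ΔCt is target Ct minus reference Ct.

Can I keep the existing activities? To decide, I will incubate untreated extract with each dose or solvent for an hour, withholding reducing agent until the assay. I will also treat yeast carrying a constitutive fusion and see whether activity drops relative to lacZ mRNA. Evidence on harmful doses is thin, so ours may be fine. I will keep only doses that pass both checks, report both readouts and let mRNA settle any disagreement.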